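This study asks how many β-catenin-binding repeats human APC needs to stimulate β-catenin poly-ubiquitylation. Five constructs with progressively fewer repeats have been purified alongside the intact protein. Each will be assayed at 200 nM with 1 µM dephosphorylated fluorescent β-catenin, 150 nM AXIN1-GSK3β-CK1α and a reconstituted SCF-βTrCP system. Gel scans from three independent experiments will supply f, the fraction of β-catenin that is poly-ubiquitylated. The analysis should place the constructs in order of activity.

The primary comparison will use deliberately slowed phosphorylation, because at full speed AXIN1 and its kinases leave APC little room to increase conversion. Every construct and the no-APC reference will receive about 5 µM CHIR-99021 before 5 mM ATP, with quenching at 30 minutes. This incomplete GSK3 block depresses the baseline most and should expand wild-type stimulation to around sixfold. Support for the exact dose is slim, so a preliminary titration with and without intact APC will confirm it. Constructs will be ranked by [f(construct) − f(no APC)]/[f(intact) − f(no APC)].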